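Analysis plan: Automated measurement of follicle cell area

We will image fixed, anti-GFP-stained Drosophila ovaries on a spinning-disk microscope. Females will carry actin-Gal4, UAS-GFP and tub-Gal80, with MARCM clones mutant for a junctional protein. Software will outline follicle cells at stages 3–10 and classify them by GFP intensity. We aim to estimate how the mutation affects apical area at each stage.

Eligibility. Chambers will be staged before classification. The primary analysis will cover stages 3–5, alongside control clones. Apparently leaky GFP occurs from stage 6 in one set of stocks with these components. Software would accept such cells just as a human observer would, potentially shrinking the estimated effect. The early window is workable, though not guaranteed free of leak.

Admission of later stages. Our stocks may behave differently, so we will count green cells by stage in females lacking only FLP. Gal80 copy number, heat shock, temperature, gentle dissection, staining, imaging and software threshold will match. A stage will qualify only if these controls remain dark and experimental ovaries contain clones.

Replacement data. Stages that fail will be repeated using loss of ubiquitin-driven nuclear RFP. Because damage can remove both marker and junctional staining, ovarioles will be separated with needles and pipetted only once fixed, using 1000 µl tips. A reviewer will look for twin spots and flag residual marker, dim neighboring nurse cells, or condensed DNA with diffuse nuclear signal.

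Late stages with neither dark controls nor acceptable replacement clones will be omitted.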